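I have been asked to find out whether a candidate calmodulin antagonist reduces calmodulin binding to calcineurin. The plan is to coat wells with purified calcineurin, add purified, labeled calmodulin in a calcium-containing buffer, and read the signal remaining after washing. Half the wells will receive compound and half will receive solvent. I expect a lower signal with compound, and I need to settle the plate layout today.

Is there any reason that two groups would mislead me? I know of one case where they do. In fibroblasts overexpressing the scaffold KSR1, EGF rapidly removes calmodulin from the recovered complex, and CGS9343B prevents that removal without changing the resting level. Stimulated cells then yield more complex with the antagonist than without it. Making sense of that requires resting and stimulated samples for both treatments.

That complication depends on a cell responding to a stimulus. My wells will contain just two purified proteins, with no receptor or signaling machinery to trigger release. There is no stimulated state to add to the layout, and the solvent wells already provide the right baseline.

I still need the ordinary controls. Calcium should stay constant during binding and washing, every well should get the same amount of solvent, and blocked wells lacking calcineurin will give me the background. I will run compound against solvent in replicate, divide the background-corrected compound signal by the solvent signal, and take a ratio consistently below 1 as reduced binding.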